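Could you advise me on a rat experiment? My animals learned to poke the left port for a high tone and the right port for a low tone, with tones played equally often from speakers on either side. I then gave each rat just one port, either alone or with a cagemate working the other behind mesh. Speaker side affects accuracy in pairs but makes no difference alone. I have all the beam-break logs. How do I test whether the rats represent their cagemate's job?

This pattern can arise when rats taught always to choose keep poking after every tone. They score 50% for either speaker side, forcing a zero effect.

For each rat and condition, calculate poke rates to its own tone (H) and the other tone (F). Accuracy is (H + 1 − F)/2. If both rates approach one, your solo control is uninformative. Reward correct pokes and correct waiting, using a central speaker, until H clearly exceeds F. Then repeat every condition. The effect may now appear without a cagemate, although findings vary between labs, so check in your rats.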